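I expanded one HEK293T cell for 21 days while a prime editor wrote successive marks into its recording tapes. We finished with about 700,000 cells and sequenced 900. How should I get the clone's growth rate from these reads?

Infer topology and division times jointly with SciPhy, fixing the origin at 21 days. If that is unaffordable, build an order-aware UPGMA tree, multiply its branches by 21/(root height), and fit a birth-death-sampling model with those times fixed. Do not re-date the frozen UPGMA topology with an editing model, because that can more than double inferred growth. Estimate the sampling fraction, since imposing the counted value can also bias the answer. Evidence is limited, so check that net growth r gives exp(21r) near 700,000 and a believable doubling time, ln(2)/r.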